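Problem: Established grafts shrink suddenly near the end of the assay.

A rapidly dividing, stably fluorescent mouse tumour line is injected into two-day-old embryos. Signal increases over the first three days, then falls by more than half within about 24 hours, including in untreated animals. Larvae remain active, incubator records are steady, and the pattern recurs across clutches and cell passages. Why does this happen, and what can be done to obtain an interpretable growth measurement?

The likeliest cause is host rejection, which can abruptly shrink mouse tumour grafts at five to six days post-fertilisation. This varies between labs, lines and sites, so check by comparing a tolerated dose of the immunosuppressant dexamethasone with vehicle.

Also inject roughly 100, 200 and 400 cells, image daily, and fix some larvae just before the expected fall.

- If all doses collapse at the same larval age and dexamethasone prevents it, rejection is likely. The drug acts broadly, so test for macrophage involvement with clodronate liposomes or irf8 mutants. Any of these can alter drug responses. Adaptive immunity is not yet functional, so rag mutants will not help.
- If larger grafts collapse earlier and die from the centre, oxygen or nutrient supply is limiting. Use a third to a half as many cells and try the perivitelline space, which vascularises better than the yolk. Lowering the temperature by a degree or so also slows growth.
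- If fluorescence falls but intact tumour cell numbers hold, suspect dispersal or reporter dimming. Image the whole larva and count tumour nuclei.

Fix the growth endpoint in advance at the last day before controls decline, here day three. Measure burden as area times mean intensity, ideally supported by EdU and cleaved caspase-3 staining. Report growth (peak over starting burden) separately from persistence (final over peak), because a single rate confuses division with loss. If that window is too short for your treatment, use dexamethasone in all groups, provided it prevents the fall, or immunodeficient older fish.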